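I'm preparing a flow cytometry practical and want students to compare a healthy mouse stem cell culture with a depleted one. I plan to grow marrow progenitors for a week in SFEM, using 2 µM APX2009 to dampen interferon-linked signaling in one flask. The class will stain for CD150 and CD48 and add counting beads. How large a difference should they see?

Your demonstration assumes that shutting off one source of support will lower the total. That fails whenever a second source can make up the shortfall. Botanists see this when mutants that move a silencing RNA poorly between cells still develop the bleached leaves it causes, probably because it also arrives by sap.

In your flasks, inflammatory cytokines probably provide that extra delivery. Expect no detectable difference, and students who leave believing that the pathway doesn't matter.

Albumin-containing media such as SFEM encourage differentiation and cytokine release, and hide this inhibitor's effect on expansion. Adding more won't fix it. Grow the vehicle and treated cultures in low-inflammation, albumin-free medium with 0.1% polyvinyl alcohol instead. Seed 100,000 Lin−cKit+ cells per ml on fibronectin at 5% oxygen, and replace two-thirds of the medium, including inhibitor, every two to three days. The treated flask should yield roughly half as many phenotypic stem cells. Have the class calculate absolute numbers, since the percentage can rise while the number falls.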